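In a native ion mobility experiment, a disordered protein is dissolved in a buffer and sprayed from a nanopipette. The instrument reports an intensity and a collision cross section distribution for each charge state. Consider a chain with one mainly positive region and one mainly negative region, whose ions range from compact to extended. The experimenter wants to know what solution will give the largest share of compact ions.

Opposite charges pull the chain together. Dissolved ions screen that attraction over a distance proportional to 1/√I, where ionic strength I = ½Σcᵢzᵢ² sums each ion's concentration times its squared charge. Raising I therefore opens the chain. Open chains take up more charge during spraying and remain kinetically trapped as extended ions. Adding NaCl to compact them fails because screening outweighs any tightening by sodium adducts, and ammonium acetate screens too. So minimise I, starting near 20 mM ammonium acetate without NaCl. Evidence is limited, so confirm the direction by comparing two concentrations across all charge states.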